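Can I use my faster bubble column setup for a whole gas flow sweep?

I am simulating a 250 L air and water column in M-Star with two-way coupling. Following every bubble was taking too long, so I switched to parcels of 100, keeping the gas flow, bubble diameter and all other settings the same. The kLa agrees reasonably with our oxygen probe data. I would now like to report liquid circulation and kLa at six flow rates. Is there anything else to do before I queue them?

Yes, look up the third-law coupling exponent in your version and set it to 1. The liquid receives one bubble's force multiplied by N^n for each parcel of N. M-Star's default has been n = 0.5, which would give you just a tenth of the total force. Expect to lose half or more of your velocity that way, even with the correct gas flow.

Your probe comparison cannot rule this out. Bubbles linger when circulation weakens, adding interfacial area, so kLa changes little.

At pilot size, n = 1 should recover the velocities of individual tracking. Once it is set, reduce the parcels as far as your budget allows. Around 50 should still run several times faster than single bubbles, whereas bigger parcels save progressively less time and underestimate kLa more.

Before the sweep, run one N = 1 reference, in a smaller column if needed, and compare averaged velocity, holdup and kLa one by one. Check measured circulation and holdup too. If you later model a plant column, recheck stability, because full coupling can upset the free surface there.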